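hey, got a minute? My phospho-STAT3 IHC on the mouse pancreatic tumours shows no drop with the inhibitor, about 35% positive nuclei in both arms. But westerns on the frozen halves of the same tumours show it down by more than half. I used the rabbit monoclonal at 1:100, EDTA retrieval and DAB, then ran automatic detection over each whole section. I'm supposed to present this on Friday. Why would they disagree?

Most likely they're measuring different things. A western reports the amount of phospho-STAT3, whereas percent positive counts a nucleus the same even after it loses half its signal, especially with saturated DAB. I'd check these in order:

- Intensity may have dropped without crossing your threshold. Compare nuclear DAB histograms and H-scores from the existing scans, using identical settings. If nuclei are uniformly dark, titrate to 1:200, 1:400 and 1:800 on vehicle tumour, then restain both arms together.
- Whole-section detection may be hiding the response. Pancreatic tumours contain many positive fibroblasts and immune cells, and cell counts weight these differently from a lysate. Score tumour and stroma separately, excluding necrosis and adjacent pancreas.
- Slow fixation may have erased signal centrally, since phospho-epitopes decay quickly. Look for a stained rim with a pale core, and if you find it, score a consistent outer zone. Next time, put 3 mm slices straight into formalin.

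Also confirm that both antibodies recognise the same site (usually Tyr705) and that the western is normalised to total STAT3.

For Friday, tumour-only H-scores plotted against each mouse's western value are achievable without restaining. If they still disagree, present the western as your quantitative evidence of inhibition and the IHC as localisation, stating that it hasn't confirmed the drop.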